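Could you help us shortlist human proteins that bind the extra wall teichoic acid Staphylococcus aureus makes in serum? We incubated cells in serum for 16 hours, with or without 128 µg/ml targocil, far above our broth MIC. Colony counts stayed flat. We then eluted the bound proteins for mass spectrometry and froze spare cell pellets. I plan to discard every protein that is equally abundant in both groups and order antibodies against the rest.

Your flat counts mean nothing has shown that targocil worked. In serum, this export inhibitor can leave D-alanylated teichoic acid elevated, so your filter could discard real binders. Repeat with the first-step inhibitors tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml) separately, checking viability. From equal cell numbers, including your spare pellets and exponential broth controls, measure polymer on alcian blue-stained native gels and D-alanine enzymatically. These doses have limited validation, so require (inhibitor − broth)/(serum − broth) near zero for both readouts. Then shortlist proteins depleted under both inhibitors.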